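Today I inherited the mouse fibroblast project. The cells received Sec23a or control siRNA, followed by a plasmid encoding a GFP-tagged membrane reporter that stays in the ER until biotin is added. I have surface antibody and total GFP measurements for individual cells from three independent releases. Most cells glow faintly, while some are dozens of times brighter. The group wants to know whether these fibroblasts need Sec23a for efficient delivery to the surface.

The wide spread in brightness matters here, because it means that these cells face very different export loads. Sec23b may cover for Sec23a in the faint majority and fall short only in the bright minority. If I trim the bright cells or pool everything, I could miss the defect.

I will keep every healthy GFP-positive cell, even those lacking surface stain, check for detector saturation, and divide surface by total signal after background subtraction. Before comparing treatments, I will define high as the top fifth of each replicate's control GFP distribution and halve the remainder into low and medium. The knockdown gets those same boundaries.

Each class then gets its own R, the knockdown median divided by the control median, and its own inhibition, 100 × (1 − R). I will report all three, with log R in the high class tested against zero across replicates as my main result.

Compensation is only an inference, and this reporter may behave differently from VSVG. Plotting transport against GFP will show whether the gap really widens with load.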